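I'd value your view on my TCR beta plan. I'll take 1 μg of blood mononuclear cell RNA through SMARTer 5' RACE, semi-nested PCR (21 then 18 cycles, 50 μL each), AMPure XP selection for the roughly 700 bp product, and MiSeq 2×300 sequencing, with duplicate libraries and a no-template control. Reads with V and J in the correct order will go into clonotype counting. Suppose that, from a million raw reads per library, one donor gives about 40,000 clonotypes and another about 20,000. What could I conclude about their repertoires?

My first thought is how many of those million reads actually reach clonotype counting. Because 5' RACE needs only a constant-region primer site, it also amplifies truncated cDNAs and germline or incompletely rearranged transcripts that contain no V segment. Many of these products are short, and short molecules are favoured both during 39 PCR cycles and during MiSeq clustering.

Would AMPure remove them? It clears primers and dimers well, but its cutoff is broad, and it does not isolate a 700 bp band from products of roughly 300 to 500 bp. I would expect substantial carryover, plausibly taking half or more of the reads, in a proportion that varies with the RNA sample. The V-J filter discards those reads but cannot restore the lost depth. If, for illustration, one donor retained 400,000 reads and the other 100,000, that could produce much of the gap in repertoires rich in rare clones, especially as error-derived clonotypes also rise with depth. Duplicates could share the same loss, and the no-template control would stay clean.

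I also wonder how many TCR molecules went in. Equal amounts of mononuclear cell RNA need not represent equal numbers of T cells, and donor differences can approach the twofold effect in question. Deeper sequencing would not fix that.

So I could conclude only that twice as many clonotypes were detected in one donor, which does not yet show a more diverse repertoire. I would check each library's fraction of regular V-J reads, correct sequence errors, and compare rarefaction curves at equal usable depth, taking T-cell content into account. Since the libraries are still to be made, I would add gel purification of the roughly 700 bp band after the beads. A gap that survives those steps would support greater richness in that donor's sampled TCR beta repertoire.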